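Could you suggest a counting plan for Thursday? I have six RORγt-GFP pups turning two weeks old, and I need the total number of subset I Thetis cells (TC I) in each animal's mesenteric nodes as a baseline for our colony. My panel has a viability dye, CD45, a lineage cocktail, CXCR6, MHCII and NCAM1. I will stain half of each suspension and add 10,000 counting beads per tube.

TC I express RORγt so weakly that, in these nodes at this age, a GFP-positive gate would lose nearly half of them. RORγt fate mapping would not recover most of those cells either.

Gate live CD45+ singlets that are lineage-negative, CXCR6− and MHCII-high. Then count every NCAM1+ cell, whether green or not, placing that boundary with a fluorescence-minus-one control. For your tubes, total TC I equals gated events × (10,000 ÷ beads acquired) ÷ 0.5. Look at GFP only afterwards, and report the positive and negative fractions beside each pup's total.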